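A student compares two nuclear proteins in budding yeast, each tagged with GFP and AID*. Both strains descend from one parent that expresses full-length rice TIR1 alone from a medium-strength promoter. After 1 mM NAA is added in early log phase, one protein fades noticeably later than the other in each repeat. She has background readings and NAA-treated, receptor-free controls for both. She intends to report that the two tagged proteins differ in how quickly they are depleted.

**Question 1. When can receptor design explain slow depletion in this organism?**

It can do so when Skp1 is fused to TIR1. The fusion might be expected to help, given ligase assembly and its success in fission yeast, but in S. cerevisiae it can stretch nuclear clearance from tens of minutes to roughly two hours. In return, it largely avoids the basal loss caused by plain TIR1. Strains with different receptors can therefore make similar targets look different.

**Question 2. Does that concern affect her comparison?**

It does not. Both strains inherited the same unfused TIR1 and promoter, so there is no Skp1 fusion to slow either one. Her ordinary reading is right, and she has no receptor to replace.

**Question 3. How should she finish the analysis?**

She should subtract background, plot F(t)/F(0) for each protein, and check the receptor-free controls for any dip caused by NAA itself. She can then read off the time at which each curve reaches half its starting value and report those times, with their spread across repeats, as properties of the two tagged proteins under these conditions.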